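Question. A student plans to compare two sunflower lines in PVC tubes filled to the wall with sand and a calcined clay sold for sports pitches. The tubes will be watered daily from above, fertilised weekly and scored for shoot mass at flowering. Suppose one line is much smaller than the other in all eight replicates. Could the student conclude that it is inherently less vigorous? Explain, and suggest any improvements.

Model answer. Both lines meet just one container surface and one medium, and the conclusion treats these as neutral. Supporting materials can impair growth, however, and two genotypes need not be equally sensitive. Consistency across replicates cannot separate low vigour from sensitivity to something that is present in them all.

There are grounds to question both materials. Soybean in wick-watered sand and calcined clay becomes stunted and shallow-rooted in PVC that has no liner. Some calcined clays also cause leaf necrosis and early death, despite good water transport. The causes are unknown, and both the species and the watering differ here, so these are only suspicions. If the smaller line were the more sensitive, the difference in vigour would be exaggerated, and a useful line might be discarded. The student could conclude only that it grows less in these tubes.

The tubes should be lined with polyethylene sleeves, left open at the base, even though only shoots are scored. Before relying on bare tubes, the student should grow both lines in replicated lined and unlined ones, measuring shoot mass and rooting depth. A gap that narrows with lining would point to the container. The specific clay should also be tested by growing both lines to maturity in lined tubes, and replaced if it leaves them spotted or dying.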